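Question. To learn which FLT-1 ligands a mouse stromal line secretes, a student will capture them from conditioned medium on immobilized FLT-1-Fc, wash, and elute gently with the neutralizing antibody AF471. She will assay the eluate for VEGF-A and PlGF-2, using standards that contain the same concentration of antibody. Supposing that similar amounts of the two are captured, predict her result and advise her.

Model answer. Antibody carried into the ELISAs is the obvious concern, but the matched standards allow for it. More important is that she will infer what went onto a surface from what comes off it. An eluate reflects the captured mixture only if all components elute with equal efficiency, and anything that clings is underrepresented.

Her eluate will probably be richer in VEGF-A, with little PlGF-2. AF471 displaces the former from immobilized receptor without measurably displacing the latter, an empirical fact whose mechanism is unknown. She might wrongly decide that the cells secrete hardly any PlGF-2.

Overlap between two binding sites does not mean that a neutralizing antibody will evict both occupants. Before interpreting an absence, she should form complexes with each pure ligand (2 ng/ml, two hours), then apply AF471 or isotype IgG for six hours at constant ligand concentration. Background-corrected signals for retained ligand give the displaced fraction as 1 − (antibody / isotype). If PlGF-2 resists, she should detect it directly on the receptor with a biotinylated anti-PlGF antibody.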